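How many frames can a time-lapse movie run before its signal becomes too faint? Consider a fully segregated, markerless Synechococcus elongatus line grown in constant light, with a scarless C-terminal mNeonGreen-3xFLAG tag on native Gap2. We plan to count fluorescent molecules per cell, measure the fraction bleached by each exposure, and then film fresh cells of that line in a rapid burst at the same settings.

Start with where the signal comes from. A cell holds N fluorescent fusions, each giving b detected photons per frame, so its initial background-subtracted signal is bN. Calibration supplies b and hence N.

If each exposure bleaches a fraction p, and the burst is too brief for new synthesis to matter, then N(1 − p)^k fluorophores survive k exposures. Setting this equal to the smallest usable number, M, gives

k = ln(M/N) / ln(1 − p).

Now consider which N belongs here. In constantly lit S. elongatus, Gap2 with this tag reaches only about half the wild-type level. A question about native copy number would therefore call for N/r, with r the measured tagged-to-wild-type ratio, or for 2N as a stopgap.

However, the cells being filmed belong to the very line that was counted. Every term above describes their fluorophores, and r never appears. Substituting 2N would promise frames from molecules that are absent. Insert the measured N unchanged, round k down, and set the movie to that length.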